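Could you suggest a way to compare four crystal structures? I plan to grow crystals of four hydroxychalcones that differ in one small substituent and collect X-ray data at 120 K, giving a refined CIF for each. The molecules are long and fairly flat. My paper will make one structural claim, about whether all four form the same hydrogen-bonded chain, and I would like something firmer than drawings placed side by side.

An ordinary XPac comparison, followed by a look at the match, will do this job.

Elongated molecules like yours need more care when the claim is that whole crystals are isostructural. XPac can find 3-D similarity using only alternate molecules, and Mercury's default cluster of 15 can match inside one double layer while the stacking differs. Your claim stops at the chain, however, and a chain can be shared however the chains pack around one another.

1. Choose corresponding core atoms in the four molecules, leaving out the variable substituent.
2. Run all six pairs in XPac at its default settings.
3. Display each match and confirm that it covers the whole chain, with no member skipped, and that it is the same hydrogen-bonded chain in every pair.
4. Record the atoms and settings used.

You have no need for a complete overlay of 20 or 30 molecules. Wherever the inspected match covers the motif, report that the crystals share that chain.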